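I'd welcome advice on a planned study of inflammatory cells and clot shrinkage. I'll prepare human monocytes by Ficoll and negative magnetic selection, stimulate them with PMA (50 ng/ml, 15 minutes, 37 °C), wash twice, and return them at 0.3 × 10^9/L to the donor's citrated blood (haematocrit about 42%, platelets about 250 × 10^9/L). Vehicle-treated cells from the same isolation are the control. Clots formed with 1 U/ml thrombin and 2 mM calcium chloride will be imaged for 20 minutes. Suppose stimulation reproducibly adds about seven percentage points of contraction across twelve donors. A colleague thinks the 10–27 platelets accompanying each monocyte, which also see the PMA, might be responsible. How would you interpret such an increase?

The obvious reading is that activated monocytes enhance clot contraction, since each donor's blood is compared with the same number of stimulated or unstimulated cells.

Your colleague's explanation would undo that if the accompanying platelets supplied a meaningful share of the contractile force. At 10–27 per monocyte, you are adding 3–8 × 10^9 platelets/L to blood containing 250 × 10^9/L, or about 1–3% extra. If clots shrink by roughly 50%, even a proportional contribution would be only about 0.5–1.5 percentage points, and the control receives those platelets too. Prior exposure to PMA gives them little advantage, because 1 U/ml thrombin strongly activates the whole platelet population in both arms, and the soluble mediators they released during stimulation are largely washed away. To pull an extra seven points, each would have to do several times the work of a thrombin-activated platelet, which is implausible.

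The first reading therefore holds. I would interpret the increase as stimulated monocytes promoting the contraction driven by the blood's own platelets.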